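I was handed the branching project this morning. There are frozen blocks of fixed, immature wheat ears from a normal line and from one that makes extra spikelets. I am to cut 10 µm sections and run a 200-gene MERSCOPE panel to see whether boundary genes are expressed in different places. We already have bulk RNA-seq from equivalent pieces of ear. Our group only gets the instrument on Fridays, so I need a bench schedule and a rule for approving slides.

The approval rule matters most. My instinct is to borrow the animal criterion and wait until the tissue turns transparent. But detergent and proteinase K are unlikely to remove cell walls, and young wheat ears can yield good data while remaining plainly visible. I could miss Friday after Friday with usable slides. What competes with the transcript spots is background fluorescence, so that is what I need to follow.

I will cut more sections than I need from both lines, as some may detach, have degraded RNA or capture few transcripts. Before the probes go on, I will take a 10× baseline picture in the DAPI channel and note the illumination. Then come 3–8 hours of photobleaching in 70% ethanol. A second picture under the same illumination will tell me whether to continue toward eight hours.

I will time hybridization and gel embedding to finish on Tuesday. The slides then get one day at 47 °C in clearing buffer containing proteinase K. On Wednesday they go into clearing buffer alone at 37 °C, where they can wait one to four days. I will not add fresh enzyme just because I can see the ears.

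Early on Friday I will look at the unstained background again, leaving 3 hours for further bleaching if it is still strong. Next I will apply DAPI and PolyT and make sure both stains took. A digested slide passes if its background is down and its nuclei are easy to pick out.

Decoding is the real test. Depending on our panel, I would hope for something like a hundred transcripts per cell after filtering, a few blanks per thousand detections, a Spearman correlation near 0.6–0.7 with our bulk data, and familiar markers in their proper tissues. I have no validated brightness threshold or proof that these times are best, so I will file each picture beside its run results.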